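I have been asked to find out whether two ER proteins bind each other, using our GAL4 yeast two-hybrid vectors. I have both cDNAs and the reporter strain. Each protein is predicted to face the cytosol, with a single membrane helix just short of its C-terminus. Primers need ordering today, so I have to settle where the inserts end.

My instinct is to stop before the helices, since the reporters are nuclear. But those regions might form the binding surface or position the partners, and a blank plate would then mislead me. Tail-anchored proteins can give selective signals in this assay while intact.

So my main constructs will run through the native stop codons, with GAL4 domains at the N-terminus and each protein as both bait and prey. One extra reverse primer per gene gives me matching anchor deletions. I will test both intact, each singly truncated and both truncated, in both orientations, on histidine and adenine selection.

I need empty vectors and an unrelated tail-anchored ER protein, because soluble controls cannot expose sticky helices. I must also blot for the deletions.

If only intact pairs grow, with clean controls and expressed deletions, the signal needs the anchor region, though the helices need not touch. Published support is narrow, so my own comparison matters. Positives go to co-localization and reciprocal co-immunoprecipitation. If nothing grows, I will try split-ubiquitin.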